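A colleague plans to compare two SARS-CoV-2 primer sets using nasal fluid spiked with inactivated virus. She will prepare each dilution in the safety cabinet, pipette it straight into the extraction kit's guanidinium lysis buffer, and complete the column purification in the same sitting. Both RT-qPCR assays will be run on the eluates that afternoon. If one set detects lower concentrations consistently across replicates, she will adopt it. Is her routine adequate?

Yes, it is. The choice of collection liquid matters when nasal material has to wait before processing, or when unpurified sample goes into the reaction. Nasal secretions contain RNases, and Hanks-based medium inhibits direct BEARmix reactions above about 1 μL. Tubes prefilled with proteinase K in water are useful in those workflows: RNA in spiked nasal fluid keeps for three days in them, and samples can be digested and heated while closed.

Her dilutions go straight into lysis buffer and are purified in the same sitting. There is no holding period for the RNA to survive, so it makes no difference whether survival during storage comes from RNase digestion or from intact virions and dilution. Guanidinium denatures the nasal proteins, and the column washes leave clean RNA, with no transport medium entering either assay. Both primer sets also receive the same eluates, which makes the comparison fair.

She should extract according to the kit instructions, run both assays that afternoon, and adopt the set that consistently detects the lower concentrations.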